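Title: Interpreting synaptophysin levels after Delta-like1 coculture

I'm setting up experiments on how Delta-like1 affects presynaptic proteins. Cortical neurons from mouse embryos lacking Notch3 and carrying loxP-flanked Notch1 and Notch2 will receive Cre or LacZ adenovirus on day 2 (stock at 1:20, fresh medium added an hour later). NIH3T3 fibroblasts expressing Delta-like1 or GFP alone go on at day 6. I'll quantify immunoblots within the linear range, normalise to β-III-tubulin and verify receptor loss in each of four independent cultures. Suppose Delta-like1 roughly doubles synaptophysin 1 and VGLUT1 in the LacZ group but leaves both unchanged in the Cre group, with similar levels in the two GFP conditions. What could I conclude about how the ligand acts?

The blot measures synaptophysin 1 and VGLUT1 per unit of neuronal tubulin. Fibroblasts contribute essentially none of either vesicle protein and comparatively little β-III-tubulin, so differences in their growth are unlikely to create a doubling. If Delta-like1 acted independently of the deleted receptors, the increase should persist after Cre.

One alternative is that Cre or adenoviral infection leaves neurons too unhealthy to respond. The stock dilution does not specify the infectious dose, but LacZ controls for vector exposure if titres are comparable, and those neurons respond well. Cre-specific toxicity would have to abolish induction of both proteins while sparing their basal levels during a period of active synaptic development. The similar GFP conditions make that unlikely, and also argue against receptor loss simply removing the excitatory neurons. Cre infection of non-floxed neurons would test it directly if needed.

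Another possibility is an indirect response through glia or remaining progenitors, which would also lose their receptors. To explain the result, these cells would have to relay virtually the whole doubling. That is less likely than direct action in a neuron-rich culture, although neuron-restricted Cre would be needed to establish the responding cell. The fibroblasts carry no floxed alleles, so residual virus cannot delete their receptors. Their Notch would, however, mask the knockout in mixed lysates, so receptor loss is best verified in sister wells without them.

The supported conclusion is that Delta-like1 raises synaptophysin 1 and VGLUT1 through Notch1, Notch2 or both in the cortical cells, most likely the neurons themselves. Notch3 is unnecessary for this response, and Notch1 and Notch2 are not needed to maintain basal levels under these conditions. The experiment does not distinguish between the two receptors, show whether γ-secretase cleavage or RBP-J-dependent transcription is involved, or establish that the extra protein represents more synapses.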